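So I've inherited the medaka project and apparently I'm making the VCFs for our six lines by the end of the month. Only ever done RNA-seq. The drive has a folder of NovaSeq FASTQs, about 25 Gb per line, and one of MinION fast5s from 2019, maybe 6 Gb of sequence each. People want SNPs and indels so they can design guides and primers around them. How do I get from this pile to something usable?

Use the NovaSeq reads and leave the fast5s archived. You have roughly 30× Illumina coverage per line, plenty for SNPs and small indels, whereas 8× of 2019 Nanopore is only worth re-basecalling if you later need structural variants. Feeding both to a combined caller can even worsen the calls, especially indels, because shallow, noisy long reads blur clean short-read evidence. That may not hold for every caller or species, so if you try it, Sanger sequence some sites where it disagrees with Illumina alone.

1. Find out whether each sample was one fish or a pool, and which reference the lab uses, probably Hd-rR (ASM223467v1).
2. Check and trim the reads with fastp.
3. Align with BWA-MEM2, giving each line its own sample name in the read group, then sort and mark duplicates. Check coverage with mosdepth.
4. Run GATK HaplotypeCaller with -ERC GVCF, then CombineGVCFs and GenotypeGVCFs across all six. Skip base recalibration, which needs known variants.
5. Flag doubtful calls with GATK's standard hard filters, separately for SNPs and indels, and normalise with bcftools norm.
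6. Inspect a few familiar loci in IGV. Inbred lines should be mostly homozygous.

If you used Nextflow for RNA-seq, nf-core/sarek automates most of this. Either way, try one line first. The Nanopore tool called medaka will clutter your searches, but you don't need it.

Give people the flagged calls as well as the passing ones, since even a doubtful SNP is worth avoiding under a primer or guide. Include a BED file of poorly covered regions, where an absence of calls doesn't mean the line matches the reference.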